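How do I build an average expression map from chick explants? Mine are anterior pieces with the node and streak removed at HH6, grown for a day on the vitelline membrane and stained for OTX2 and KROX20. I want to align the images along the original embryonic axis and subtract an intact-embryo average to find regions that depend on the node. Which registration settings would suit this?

Fix the culture geometry first. Left unjoined and loosely confined, the neural halves collide and extend backwards into the excision gap, often putting OTX2 behind KROX20. Your subtraction would display that movement as node dependence, and registration cannot reliably undo it.

In fresh explants, press the cut edges together with an eyelash knife, then burn a tight ring of spots in the surrounding membrane with a soldering iron at about 250°C. Confine your intact controls likewise. This remedy rests on a few examples, so verify healing by time-lapse before averaging anything.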